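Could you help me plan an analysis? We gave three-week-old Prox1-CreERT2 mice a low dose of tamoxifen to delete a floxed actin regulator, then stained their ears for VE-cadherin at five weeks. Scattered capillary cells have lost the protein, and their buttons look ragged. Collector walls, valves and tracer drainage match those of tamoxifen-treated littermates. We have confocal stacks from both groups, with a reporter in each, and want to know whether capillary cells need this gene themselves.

The usual approach is to attribute a defect to the cells that lost the gene, which can mislead when deletion also badly damages collecting vessels. Capillaries draining into those vessels can develop disordered buttons even with the gene intact. Your collectors, however, have normal walls, valves and drainage, so go ahead with an ordinary mosaic analysis.

1. Locate capillaries by their blind ends, and classify cells by loss of the protein, since a reporter can disagree with deletion at low tamoxifen doses.
2. With cell identity hidden, measure button length, spacing and orientation along the borders of deleted cells, borders between undeleted cells, and matching borders in littermate controls.
3. Average each category within each mouse. Compare deleted with undeleted cells as pairs, and use the littermates to set the normal range.

If the abnormalities consistently follow protein loss while undeleted cells stay within that range, you can report a cell-autonomous requirement in capillaries. Sparse deletion with healthy collectors is the right design for that claim.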